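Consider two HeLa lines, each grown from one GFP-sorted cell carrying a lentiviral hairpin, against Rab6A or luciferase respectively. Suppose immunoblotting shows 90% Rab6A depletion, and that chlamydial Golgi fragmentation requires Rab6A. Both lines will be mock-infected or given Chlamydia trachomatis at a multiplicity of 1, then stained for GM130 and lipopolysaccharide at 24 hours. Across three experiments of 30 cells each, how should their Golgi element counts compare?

The count begins with the Golgi ribbon that each line has before infection. Because each line descends from one cell, it may have inherited an unusual Golgi shape, and Rab6A depletion can itself alter ribbon organisation. However, the mock infections measure these baselines, so each line can be judged by its own increase. To reverse the comparison, a clonal quirk would have to abolish fragmentation in the control or bypass a required protein in the knockdown. Neither is likely, although a second hairpin or a rescue would be needed to attribute the effect independently to Rab6A. The remaining tenth of the protein may permit some fragmentation, but is unlikely to support the full response.

Infection then converts the ribbon into smaller stacks around the inclusion. At a multiplicity of 1, roughly a third or more of the cells will escape infection, and counting them would dilute the difference. Lipopolysaccharide staining identifies the infected cells, so this loss is avoidable. It also reveals whether inclusions in the knockdown are much smaller, which could contribute to reduced fragmentation without changing its direction.

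Finally, GM130 staining converts stacks into countable objects. The marker could be missed if it dispersed into faint vesicles, and neighbouring fragments can merge optically. However, chlamydial fragmentation leaves ministacks that retain GM130, and fixation holds them in place. Merging will undercount the most fragmented cells, narrowing the gap somewhat without erasing it.

The luciferase line should therefore show a clear rise in Golgi elements per infected cell at 24 hours, with smaller pieces distributed around the inclusion. The Rab6A line should keep a more compact Golgi, with counts near or modestly above its own mock value. Infected knockdown cells should have fewer elements than infected controls, and the smaller rise from mock to infected is the most informative comparison.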